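A biologist mapping which proteins sit on ribosomes would naturally assume that stalling the ribosomes harder preserves more contacts. In fact, strong or prolonged drug treatment can reduce the signal from a bound protein, probably because the stressed cell stops initiating translation.

A microbiologist likewise assumes that diluting a culture only spreads its cells out. Certain Candida mutants lacking a protective sugar die in the standard saline, apparently of osmotic shock, and yield too few colonies. Each procedure removes part of what it was supposed to count.

Consider a worked case from vascular biology.

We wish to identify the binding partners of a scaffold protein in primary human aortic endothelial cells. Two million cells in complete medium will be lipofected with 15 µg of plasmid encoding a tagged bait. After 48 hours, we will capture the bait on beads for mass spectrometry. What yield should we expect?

The yield will probably be poor. The plasmid, like the stalling drug or the diluent, is a disturbance as well as a tool. Its detection in the cytosol is thought to activate TBK1 and IKKε, leading to suppression of the transgene. With little bait on the beads, real partners would be scored as absent.

Milder treatment serves in the other two cases, but here the response also needs blocking. The kinase inhibitor MRT67307 raises transgene protein about four- to fivefold without a change from complete medium. Reduce the DNA to 5 µg, which is 2.5 µg per million cells. Add 5 µM inhibitor with the complexes, and supply it afresh when rinsing them off at four hours. Withdraw it at 24 hours, and lyse a day later.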